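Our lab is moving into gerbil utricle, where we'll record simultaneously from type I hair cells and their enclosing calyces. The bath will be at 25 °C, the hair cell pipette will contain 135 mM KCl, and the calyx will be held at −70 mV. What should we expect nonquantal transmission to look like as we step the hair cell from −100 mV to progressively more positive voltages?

With a stimulating pipette that near the receiving membrane, you have two possible sources to predict for: the cell and the pipette itself. If both can release the same ion on the same command, both can give responses that start on time and grow with the stimulus.

An intact hair cell releases K+ through its channels. A pipette that has lost its seal probably releases it straight from the tip. In young mouse cristae, either condition yields fast and slow inward calyx currents, so a failed recording can be counted as a success. Treat that as a possibility to check in gerbil, with the mouse waveforms as provisional guides.

A real response should build gradually, fall abruptly at repolarization, and then decay in several phases. The imitation should jump by equal amounts at the two edges of the step. Suspect it also if its slow time constant comes within about 10% of the one you get by stepping the calyx +10 mV.

Your strongest evidence will be the simultaneous hair cell current, viewed without leak subtraction. Expect membrane charging transients for ±10 mV steps around −100 mV, and voltage-gated currents with tails for larger ones. If the transients vanish and the current–voltage relation straightens through the origin, exclude those sweeps from any claim of transmission.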